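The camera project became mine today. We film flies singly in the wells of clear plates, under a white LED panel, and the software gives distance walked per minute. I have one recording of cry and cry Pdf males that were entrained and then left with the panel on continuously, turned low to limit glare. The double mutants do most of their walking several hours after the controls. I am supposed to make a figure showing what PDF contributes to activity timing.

The dimmer was set to suit the camera, but it may have decided the result. Flies without CRY still see, and once PDF is also gone, their phase follows brightness while cry controls hardly budge. Turning the panel up could make these late flies look early. Filming them does nothing to change that.

I need about 30 flies per genotype at each of 30, 300 and 1,000 lux, measured under the plate lids, with matching entrainment and well temperature. I will note the LED type, film for nine days, and then repeat the series.

Phase will come from a cosine fitted to each fly's distance trace on day two, because double-mutant rhythms fade within about five cycles. At each setting I will subtract the control circular mean from the mutant one and wrap it as ((d + 12) mod 24) − 12. Bootstrapping flies will test whether that gap varies with brightness. Period and rhythmicity go alongside.

The caption can claim a general delay only if the sign holds throughout. For now it can only say that walking peaked later at this measured intensity.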